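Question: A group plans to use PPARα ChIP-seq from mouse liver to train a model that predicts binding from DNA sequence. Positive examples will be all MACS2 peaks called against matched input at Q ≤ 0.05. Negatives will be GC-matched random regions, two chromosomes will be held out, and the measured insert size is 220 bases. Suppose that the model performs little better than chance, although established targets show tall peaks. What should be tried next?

Model answer: The training labels are themselves the output of a test, in which one sample supplies the expected noise level for another. If that expectation is too low, unremarkable observations get labelled positive. A few excellent positives say nothing about how many such mistakes accompany them.

The tall peaks show that the immunoprecipitation works. However, the input sets the local threshold for every other call, and using it can enlarge a peak list severalfold, probably because uneven coverage underestimates the ChIP's background. Most positives might then be ordinary DNA, and the group would wrongly decide that sequence says little about PPARα binding. Support for this effect is limited, so it is a diagnosis to check.

Before changing the model, they should ask whether the input, meant as a protection, is adding weak peaks. They should call peaks with and without it, using `--nomodel --extsize 220 -q 0.05` and the same blacklist. Peaks found only with input should be assessed apart from the rest, for summit height over neighboring ChIP coverage and for motif frequency over matched random regions. If these hold up, the input should be kept and the fault sought elsewhere. If they are largely flat and lack motif enrichment, the group should take the no-control peaks, delete those with an obvious input pileup, confirm that the established targets survive, and retrain.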